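When does a correction make a measurement worse? I have been reading about exon arrays, where splicing is inferred by subtracting a whole gene's expression change from that of each segment. One pairing of algorithms exaggerates the gene's change, probably by favouring bright probes, so segments of rising genes falsely look skipped.

In liver MRI, iron is estimated from liver signal divided by muscle signal. On a stable scanner this can cost precision, possibly because rapid pulses leave muscle faint and variable. Both corrections import the behaviour of their reference.

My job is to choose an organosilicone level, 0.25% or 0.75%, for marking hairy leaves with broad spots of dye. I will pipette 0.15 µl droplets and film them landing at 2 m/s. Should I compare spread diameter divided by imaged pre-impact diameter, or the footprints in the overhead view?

The first option also leans on a reference, and if treatment raises that reference, the score sinks. Spread corresponds to the exon or liver signal, and airborne diameter to the gene or muscle. Here I expect bias, as on the arrays, because pipetted surfactant droplets can hold bubbles, more often at higher concentrations. A droplet that is half air scores 21% too low for its footprint, so I could discard the better marker.

I will take the overhead footprints and rank by settled area, keeping liquid volume, release height and measurement time equal. Any normalising diameter will come from the volume, which gives 0.660 mm. Since bubbly droplets can burst and cover extra leaf, I will also repeat the ranking without them.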